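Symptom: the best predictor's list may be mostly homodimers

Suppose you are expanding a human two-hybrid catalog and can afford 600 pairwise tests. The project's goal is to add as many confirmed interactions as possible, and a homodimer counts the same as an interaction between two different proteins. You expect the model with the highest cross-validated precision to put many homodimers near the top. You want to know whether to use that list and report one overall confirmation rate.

A list like this is a problem when the purpose is to find new partners. A predictor can score well and deliver many confirmed hits through self-pairs alone, and those hits do not show that it can connect different proteins. A project seeking partners should compare models with the diagonal masked and choose experiments from that ranking.

Your catalog gives both kinds of interaction equal value. Each confirmed homodimer is a full success, so the pooled confirmation rate measures exactly what you want. Masking would throw away useful candidates. Proceed in the ordinary way.

1. Give every model the same candidates, including self-pairs, and the same cross-validation splits. Remove training pairs from the candidates so that no model earns credit for interactions it has already seen.

2. Keep both kinds of interaction among the held-out positives. Rank all candidates together and calculate precision in the top 600, which matches your assay budget. Use the area under the precision-recall curve as a supporting measure.

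3. Select the model with the best pooled precision and train it on the full map. Remove interactions already in the catalog, then take its 600 highest-ranked candidates, however many are homodimers.

4. Test these alongside known positive and random reference pairs, which show the assay's sensitivity and background. Include the usual autoactivation controls, because a bait that turns on the reporter by itself is no evidence of binding.

5. Calculate positives/(positives + negatives) across all scorable candidates. Give the counts and a confidence interval, and list failed tests and autoactivators separately.

6. Enter each confirmed interaction with the identities of its proteins, and describe the total as new interactions, including homodimers.

A large share of homodimers is no fault in this project. Keep the single ranking, run the list, and judge the campaign by its overall confirmed yield.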